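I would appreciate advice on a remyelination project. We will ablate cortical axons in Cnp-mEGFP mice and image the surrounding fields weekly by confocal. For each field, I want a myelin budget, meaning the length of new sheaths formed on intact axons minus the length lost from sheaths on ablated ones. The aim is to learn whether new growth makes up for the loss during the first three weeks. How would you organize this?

Secure the loss term first. Bright, continuous new sheaths are straightforward to measure, but old ones without axons can look like strings of fragments. These may remain linked by faint membrane that, on limited evidence, confocal can miss. Deducting every gap could therefore give you a deficit in a field that has broken even.

Calculate each budget as new length minus (baseline old length minus current old length). Include dim links in current length, and remove only signal-free breaks exceeding 1.5 µm. Where gaps are unresolved, calculate the budget with both summed length and end-to-end span.

Choose your acquisition before starting. Reimage a handful of fragmented sheaths, plus healthy neighbors, using greater power or averaging. A link should stand above local background and form a narrow strand along the sheath in single slices, which distinguishes it from blur or a crossing process. If you see links, collect every week that way, baseline included. If you see none, put the same sheaths under two-photon, and run the project there only if it recovers meaningful length.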